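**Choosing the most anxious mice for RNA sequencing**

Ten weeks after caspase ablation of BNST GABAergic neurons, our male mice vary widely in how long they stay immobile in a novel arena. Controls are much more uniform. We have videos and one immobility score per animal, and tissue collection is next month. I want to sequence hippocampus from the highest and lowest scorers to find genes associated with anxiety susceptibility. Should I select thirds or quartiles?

**Best answer**

An immobility score adds together every kind of stillness, which after this ablation may include seizures and postictal suppression. These mice can become epileptic within two months, and novelty appears to provoke episodes. Either cutoff could therefore select recently seizing animals and give you seizure-induced genes.

Validate the ranking before collecting tissue. Review the videos blind for nodding, clonus and falls. Then, because video misses subtle events, record synchronized video and EEG in ablated and control mice through several home-cage days, a transfer and a fresh arena test. Recording during the test is essential.

Match immobile bouts to spikes or large discharges followed by flattening, judged against baseline and controls. Recalculate percent immobility after removing each seizure and its EEG recovery period from both immobile time and total time. How much seizures inflate these scores is unknown, so compare the two rankings yourself.

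Carry seizure status into sample selection and reporting. Even corrected scores may reflect chronic epilepsy, and if high scores coincide with seizures, sequencing cannot separate the two.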